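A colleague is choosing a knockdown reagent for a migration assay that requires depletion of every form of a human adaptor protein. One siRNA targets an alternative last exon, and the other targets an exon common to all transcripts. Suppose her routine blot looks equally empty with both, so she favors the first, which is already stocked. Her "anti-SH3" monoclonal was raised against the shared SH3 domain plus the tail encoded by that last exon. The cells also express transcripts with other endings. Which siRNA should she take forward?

The common-exon siRNA is the better choice, but this blot doesn't establish complete depletion for either. Her antibody could bind the very tail whose transcripts the first siRNA removes, leaving other forms present but unseen. A fly Mmp1 monoclonal misses an isoform despite being catalogued against a shared domain. Hers may or may not do so, and an unnoticed survivor could make the adaptor seem dispensable for migration.

She should group the transcripts by identical protein sequence and align each protein with the complete immunogen. Those containing all of it should be detected, whatever their names. Those containing only part are uncertain, and alignment cannot show that they are either seen or missed.

To rely on this clone, she must express the uncertain forms separately with tags, alongside the immunizing form, and probe for tag and adaptor in separate channels. A tag-only band identifies a missed form, whose expression she can confirm with a common-domain antibody.

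She should take the common-exon siRNA forward and, unless the clone detects every expressed form, verify depletion with an antibody raised entirely against shared sequence.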